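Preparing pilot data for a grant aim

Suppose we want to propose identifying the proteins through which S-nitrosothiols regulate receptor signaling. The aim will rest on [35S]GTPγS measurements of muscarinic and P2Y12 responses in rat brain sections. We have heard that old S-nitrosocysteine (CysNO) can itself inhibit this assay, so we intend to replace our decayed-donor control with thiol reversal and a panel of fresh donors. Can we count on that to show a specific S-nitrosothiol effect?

Yes, in rat brain sections. Fresh S-nitrosothiols increase muscarinic responses and decrease P2Y12 responses, and dithiothreitol reverses the effects of fresh CysNO and S-nitrosoglutathione (GSNO). By contrast, CysNO that has spent two days in room light and air leaves hardly any receptor-stimulated binding. Using it as the baseline would distort the selectivity on which the aim depends.

1. Make buffer the baseline, and measure basal and stimulated binding for both receptors on adjacent sections. This separates changes in the receptor response from changes in background activity.

2. Prepare each donor just before use and check its concentration by UV absorbance. Doing so keeps aged material out of the experiment.

3. Apply 1 mM CysNO or 0.5 mM GSNO for 60 minutes during GDP loading. Protect the sections from light and omit dithiothreitol, since both work against the donor.

4. Label for 90 minutes at 20°C, with and without 1 mM dithiothreitol. Reversal shows that the change is sensitive to thiol reduction.

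5. Repeat with fresh S-nitroso-N-acetylpenicillamine. It gives the same pattern, showing that the effect is shared across S-nitrosothiols.

6. Include 0.5 mM nitroprusside and 0.25 mM 8-bromo-cGMP. These fail to give the pattern, which separates it from a general response to nitric oxide donors or cGMP.

7. If a reviewer requests decayed donor, run it as an additional treatment beside buffer and equally aged vehicle without thiol. Lost S-NO absorbance cannot certify it as inert. It counts as a control only if it matches buffer, and inhibition by the vehicle points to the synthesis mixture.

These steps support a reversible effect specific to S-nitrosothiols, most likely through S-nitrosylation, though S-thiolation would also fit. Adopt the new controls, and write the aim with S-nitrosylation as the leading hypothesis to be tested on the proteins themselves.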